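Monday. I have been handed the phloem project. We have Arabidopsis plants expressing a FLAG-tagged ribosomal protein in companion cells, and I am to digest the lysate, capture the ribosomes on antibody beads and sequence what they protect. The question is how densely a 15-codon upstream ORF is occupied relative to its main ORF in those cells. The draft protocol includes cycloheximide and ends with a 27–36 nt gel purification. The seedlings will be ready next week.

I should recover about 20–38 nt from the beads' monosomes and measure what the narrower slice would have cost. Affinity capture determines which cells I sample, but the gel still determines which ribosome states I see. A ribosome with an open A-site covers around 21–25 nt, and cycloheximide won't make that class disappear. If it is enriched near starts, stops and leaders, my 15 codons are affected throughout, while the long main ORF dilutes the effect. The draft would probably give me too low a ratio.

I mustn't assume a large error. Short footprints are generally a small share, though sometimes about half. The stop and leader evidence comes from one group, other groups' results are mixed, and the uORF bias itself hasn't been tested directly.

First, I'll run an RNase I series on gradients and choose a dose that leaves both monosome and disome peaks. After capture I'll separate those fractions, taking the broad monosome slice and 50–75 nt from disomes.

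Second, I'll draw 5′ and 3′ end profiles at stop codons, length by length. Two classes that begin together and finish about 8–12 nt apart will give me my boundaries, though A-site state remains an inference.

Third, I'll make sure the short reads follow the reading frame. With each class normalized to itself, I'll see whether they favor starts, the first 25 or so codons, and stops. They needn't outnumber long reads.

Fourth, I'll tabulate per-codon density in both ORFs for short, long and summed reads. Dividing the summed uORF-to-main-ORF ratio by the long-only ratio gives my bias factor. A value near one would mean the short reads hardly matter for this gene.

Finally, disomes get their own analysis. At the uORF stop, 5′ ends about 30 nt upstream of the monosome's would indicate collisions, while 33 or 36 nt would indicate one or two codons of spacing.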